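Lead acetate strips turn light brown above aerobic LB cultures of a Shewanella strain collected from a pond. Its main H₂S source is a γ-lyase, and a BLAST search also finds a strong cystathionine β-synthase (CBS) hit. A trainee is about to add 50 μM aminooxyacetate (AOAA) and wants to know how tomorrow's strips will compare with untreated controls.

**Question 1. What should the trainee check first?**

Check the hit's annotated reaction. Apparent CBS homologs are often CysK, a sulfide-consuming cysteine synthase.

**Question 2. If it is CysK, what happens?**

Expect darker strips, even at this dose in LB. Although called a CBS inhibitor, AOAA probably blocks CysK through their shared cofactor while γ-lyase production continues.

**Question 3. How can this be verified?**

The mechanism is inferred from one species, so compare unsaturated strips, normalized to cell density. Deleting cysK should increase staining, complementation should reverse that, and AOAA should barely affect the mutant.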